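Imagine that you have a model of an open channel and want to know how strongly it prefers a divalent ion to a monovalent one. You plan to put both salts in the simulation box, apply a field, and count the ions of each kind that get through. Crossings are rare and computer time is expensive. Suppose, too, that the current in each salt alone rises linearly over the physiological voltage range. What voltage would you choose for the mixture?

Start near 100 mV, and pay for your events with time. Those straight lines describe each ion alone, and they cannot vouch for the competition. A charge-scaled CaV1 pore has linear single-salt curves too, yet its mixed-salt preference for calcium, tens to one at 100 mV, is gone at 200 mV. Whether the field helps sodium squeeze past calcium or the model's approximations make the block too delicate, you would make the same choice, since the faster run misses the preference either way.

Your pore may tolerate more voltage, or less. So run the mixture at the voltage you would like and at a clearly lower one, no higher than about 100 mV. Comparing 300 with 400 will not do, as both might have lost the preference already. With scaled charges, calculate voltage as scaling factor times input field times box height.

Put confidence intervals on both ratios, and don't call either one physiological. Unless they agree within intervals tight enough for your question, stay with the lower voltage and keep running.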